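Dear student,

Capture-SELEX is meant to find RNAs that switch shape on binding a small molecule. It holds candidates on a complementary strand and collects those released. But RNAs whose folding hides the attachment site are lost beforehand, sometimes including the best switch.

Similarly, an early microRNA counting panel can miss the commonest microRNA in induced neurons, for reasons still unknown. Quantitative PCR finds it. Both methods can overlook exactly what you want, and only another way of looking shows it.

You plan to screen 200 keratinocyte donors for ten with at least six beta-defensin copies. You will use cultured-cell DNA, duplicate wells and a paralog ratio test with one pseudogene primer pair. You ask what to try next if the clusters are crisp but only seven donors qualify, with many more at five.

Before recruiting more, consider that your primers must catch each copy, just as that strand must catch each RNA. A primer-site variant, especially likely in a pseudogene, can make six read as a crisp five every time. More copies mean more chances of this, so the donors you want are the most exposed.

Unlike the neuron researchers, you have no particular missing member to test for. Label the fives "5 detected, 6 not excluded", and retype them and the qualifiers with two further ratio tests, using separate primer sites in functional genes and different references. Promote a donor only if both give at least six. If all three agree on five, recruit more.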